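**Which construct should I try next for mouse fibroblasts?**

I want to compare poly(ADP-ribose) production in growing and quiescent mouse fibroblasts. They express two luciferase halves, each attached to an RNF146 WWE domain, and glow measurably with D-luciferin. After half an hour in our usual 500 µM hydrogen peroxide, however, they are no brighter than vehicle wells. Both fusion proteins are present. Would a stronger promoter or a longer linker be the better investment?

**Best answer:** Try a tenth as much peroxide before you clone anything. This kind of reporter picks up around 12.5 µM and brightens up to about 50 µM in a half-hour exposure. Beyond that, light output is suppressed, so a good construct can look useless at 500 µM. Poly(ADP-ribose), or PAR, can still be present in those dim wells. Oxidative interference with the luciferase readout is suspected, though unproven.

The upper limit rests on a single osteosarcoma line, so find your own as follows.

1. Get a matched control line with the nonbinding R163A mutation in the WWE domain on the N-terminal luciferase half. A single T2A-linked vector keeps the two halves at similar levels.
2. The day before, plate each line at 5,000–20,000 cells per well in 96-well plates, allowing about eight wells per condition.
3. Apply vehicle or 3.1, 6.25, 12.5, 25, 50, 100 or 200 µM peroxide for 30 minutes. Titrate growing and quiescent cultures separately, because density and medium may shift the response.
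4. Change to medium with 150 µg/mL D-luciferin and read four minutes later. You need neither a time course nor an inhibitor of PARG, the enzyme that degrades PAR.
5. Divide mean treated light by mean vehicle light for each line and dose.
6. Pick a dose on the upward slope, then check that PARP inhibition reduces the signal and PARG inhibition increases it.

If the sensor brightens while the mutant holds steady, you are seeing PAR. If they dim together, the treatment is interfering with the readout, and you cannot conclude that PAR synthesis fell.

Should you have room for just one dose, take 50 µM, or 25 µM to be more cautious. Some cells respond poorly to peroxide, so a few hundred micromolar methyl methanesulfonate is another stimulus to try before redesigning the vector.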